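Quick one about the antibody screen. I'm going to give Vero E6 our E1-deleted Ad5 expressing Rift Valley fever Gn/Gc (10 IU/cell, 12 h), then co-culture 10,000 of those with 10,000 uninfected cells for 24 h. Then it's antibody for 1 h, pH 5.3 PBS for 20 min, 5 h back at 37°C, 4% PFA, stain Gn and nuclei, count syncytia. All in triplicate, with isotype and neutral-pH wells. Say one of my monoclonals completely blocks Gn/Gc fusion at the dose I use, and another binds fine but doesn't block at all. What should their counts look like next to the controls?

Let's imagine that the controls look perfect but we misclassify an antibody, and work backwards. We could miss the blocker if it came off in the acid, or if fresh Gn/Gc reached the surface during recovery. But most antibodies stay bound at pH 5.3, and a true fusion blocker has to work at about that pH anyway. Fresh glycoprotein arrives after we have restored neutral medium, so it has no trigger. The E1-deleted vector shouldn't spread in Vero cells either, and any fusion during the preceding 24 hours would show in our neutral wells.

Could we wrongly credit the non-blocker? It might mask the epitope used for Gn staining, which the isotype wouldn't reveal. To erase syncytia from our count, though, it would have to hide nearly all their Gn. We have five more hours of synthesis, plus a large intracellular pool if we permeabilise, and clustered nuclei in a shared cytoplasm remain visible. Dimmer staining is plausible, but vanishing syncytia are unlikely as long as we don't score by brightness alone.

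So we expect the complete blocker to give counts at about the neutral-pH background, which needn't be zero because Vero cultures contain occasional multinucleated cells. Its wells should still contain plenty of single Gn-positive cells. The antibody that binds without blocking should give counts and syncytium sizes close to the acid-treated isotype, well above that background. The screen should separate the two as planned.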